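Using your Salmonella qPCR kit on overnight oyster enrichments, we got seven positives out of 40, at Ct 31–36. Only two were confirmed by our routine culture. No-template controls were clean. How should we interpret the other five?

Treat the five as presumptive positives, unconfirmed by culture. Ct 31 to 36 is late after enrichment, so my best bet is low numbers of Salmonella outgrown by oyster flora. Dead-cell DNA is next, then extraction carryover, which no-template controls won't detect.

Re-extract the retained broths alongside an extraction blank, and test in duplicate, neat and at 1:10, checking the internal control for inhibition. Meanwhile, subculture into RV and tetrathionate, plate on XLD and a chromogenic agar, and pick atypical colonies too.

Run qPCR on those selective broths as well. A Ct several cycles earlier indicates live cells, worth pursuing with immunomagnetic separation if plates stay negative. A fading signal suggests dead or nongrowing cells, while a positive blank points to contamination. Report unresolved samples as "DNA detected, not culture confirmed".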